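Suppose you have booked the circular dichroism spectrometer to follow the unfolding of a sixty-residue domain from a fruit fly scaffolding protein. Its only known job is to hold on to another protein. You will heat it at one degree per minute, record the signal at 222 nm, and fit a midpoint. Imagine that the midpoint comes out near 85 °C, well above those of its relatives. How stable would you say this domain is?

What catches a specialist's eye is so high a midpoint in a small domain with no known use for metal. In nanoDSF, the cell-wall-binding domain of a fungal muramidase also melts unusually high, and it comes down after treatment with the chelating resin Chelex. Stray metal is the likely reason. Anything that prefers the folded state raises the midpoint, whichever instrument is watching, so we should check our domain too. Repeating the scan on the same stock would reveal nothing.

So put half your sample aside. Wash some Chelex and equilibrate it until the pH stays put, because it starts out alkaline. Give the other half, and separately your buffer, about an hour with 50 mg per mL. Take out the resin, match pH and concentration, and scan each half three times at the same rate.

Is the treated midpoint lower by more than your scatter? Then add 1 mM pH-matched EDTA to untreated protein, and one equivalent of zinc to treated protein. When EDTA mimics the fall and zinc reverses it, quote the treated midpoint as the domain's stability.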